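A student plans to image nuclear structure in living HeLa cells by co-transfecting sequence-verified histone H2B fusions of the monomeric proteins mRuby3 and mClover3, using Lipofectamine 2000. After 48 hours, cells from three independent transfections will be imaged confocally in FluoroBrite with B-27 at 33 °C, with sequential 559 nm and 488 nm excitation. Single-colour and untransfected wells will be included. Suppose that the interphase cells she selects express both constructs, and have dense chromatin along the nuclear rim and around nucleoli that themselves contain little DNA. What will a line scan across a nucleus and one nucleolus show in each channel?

Let's follow a tagged H2B molecule. It is made in the cytoplasm, imported into the nucleus and deposited into nucleosomes, both during replication and by exchange. Over 48 hours we allow roughly two cell cycles, ample time for incorporation and for both fluorophores to mature. Either colour ends up wherever there is chromatin.

Could the bulky tag disturb packing or division? It sits outside the nucleosome core, is monomeric, and is diluted among native H2B. We would need heavy overexpression to reorganize a nucleus, and the selected interphase cells have the usual chromatin arrangement anyway.

The cell then moves into supplemented FluoroBrite at 33 °C. Its metabolism and cycling slow, but its histones stay bound, and chromatin at the rim and nucleoli stays in place through an imaging session.

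So as we draw the scan, both channels rise from near background in the cytoplasm to a peak at the nuclear rim, then settle to an uneven intermediate level. They peak at the nucleolar edge, dip inside it, peak at its far edge, and peak again at the opposite rim. Red and green track each other, with different absolute heights reflecting expression, brightness and detection.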